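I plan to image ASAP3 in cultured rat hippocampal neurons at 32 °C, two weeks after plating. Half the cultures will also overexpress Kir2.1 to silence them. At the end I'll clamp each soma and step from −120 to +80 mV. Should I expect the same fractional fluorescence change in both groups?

Only one of your groups has an extra protein crowded into the membrane with the reporter. Neighbouring proteins can alter each other's behaviour, so equal inputs needn't produce equal signals.

In HEK293T cells, Kir2.1 cuts the ASAP3 response by about half and shifts its midpoint positive, probably by touching the voltage-sensing domain. That isn't established in neurons, but I suspect that your silenced cells will respond less, which could later pass for weaker synaptic depolarization.

Don't assume that Kir2.1 changes only voltage. Record full curves in both groups, and plot each cell's response against current density at −120 mV. Add cultures expressing nonconducting Kir2.1-V302M: a loss caused by interference should persist, whereas clamp error from the channel's current should disappear. If the loss persists, calibrate at matching channel expression, or try the resistant sensor rEstus2s-A79W and check its curve and speed in your neurons.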